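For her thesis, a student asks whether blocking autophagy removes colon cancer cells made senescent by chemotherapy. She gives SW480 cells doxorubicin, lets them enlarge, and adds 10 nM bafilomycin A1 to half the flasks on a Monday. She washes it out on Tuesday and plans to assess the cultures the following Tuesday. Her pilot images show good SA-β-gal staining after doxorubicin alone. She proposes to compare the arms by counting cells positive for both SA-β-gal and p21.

**1. Would a lower double-positive count demonstrate removal?**

It would not. A day of bafilomycin can almost erase SA-β-gal staining a week later, probably by lasting disruption of the lysosomal enzyme. Cells that remain enlarged and p21-positive would fail her definition and appear to have vanished. Adding markers cannot help while the stain remains compulsory. LysoTracker and side scatter offer no reassurance, because both can increase while the stain stays negative.

**2. What should she measure?**

She should score DNA content, size and arrest without requiring SA-β-gal. She needs samples and cell counts from both arms and untreated flasks before Monday's dose, at washout and at the endpoint.

She should fix harvested adherent cells in 70% ethanol, add propidium iodide and RNase, and acquire 10,000 or more events on a logarithmic DNA scale. Her doublet gate must spare giant cells. After aligning histograms on the untreated 2C peak, she applies identical 2C, 4C, 8C and 16C gates. The share of intact singlets above 4C is the polyploid fraction, and that share times the cell count is the number per flask. She reports both, since delayed diploid regrowth can raise the share alone.

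In parallel wells, she scores cells that are enlarged, p21-positive and unlabeled after 24 hours with EdU. The untreated 95th percentiles provide size and p21 thresholds. Finally, she measures secreted IL-8 and VEGF per cell, along with death, which can also accompany elevated IL-8.

**3. How should she interpret the outcome?**

Separately recorded SA-β-gal should broadly match her score in the doxorubicin-only arm. Loss of staining alone after bafilomycin suggests interference, whereas fewer arrested cells per flask with increased death supports removal.

The evidence is mostly limited to one line and dose, so she must validate her imaging score. Ploidy is only a proxy and overlooks arrest at 2C or 4C, making imaging the better guide if few cells become polyploid. She should also follow regrowth, because some polyploid cells can produce progeny.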